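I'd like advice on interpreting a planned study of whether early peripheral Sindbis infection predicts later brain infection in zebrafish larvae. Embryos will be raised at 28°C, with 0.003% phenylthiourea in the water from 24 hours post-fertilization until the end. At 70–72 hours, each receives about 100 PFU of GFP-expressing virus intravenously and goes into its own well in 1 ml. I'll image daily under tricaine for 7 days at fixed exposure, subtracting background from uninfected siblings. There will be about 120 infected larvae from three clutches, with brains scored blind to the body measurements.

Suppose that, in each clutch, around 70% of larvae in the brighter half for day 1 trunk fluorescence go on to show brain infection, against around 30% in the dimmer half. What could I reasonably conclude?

We are comparing brighter larvae with their dimmer infected siblings, so let's ask what else separates those groups. Phenylthiourea, tricaine and housing are shared. They might shift the overall infection rate, and so limit how far we generalise, but they have no obvious way to sort siblings into these two outcomes.

First, does the background subtraction cancel properly? Subtracting one sibling value leaves the ranking unchanged, so individual differences in autofluorescence or transparency remain. To create a 40-point gap, those would have to dominate trunk brightness and also determine whether we detect brain infection. With pigment suppressed and strong viral GFP in recognisable cells, that is unlikely. Modest measurement noise would mostly weaken the association.

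Second, could trunk glow be scored as brain signal, or could we be detecting neural infection that is already present? Scattered light should not resemble discrete green brain cells appearing days later. We can also check the day 1 images, leave the spinal cord out of the trunk measurement, and set aside any brains already positive. Those should be a minority at this dose and time.

Third, the delivered dose will vary between injections, as will each larva's antiviral response. Either could plausibly drive both trunk brightness and brain infection. That matters for a causal claim, but the prediction holds either way, because early brightness would still tell us which larvae are at risk.

We could therefore reasonably conclude that greater day 1 trunk infection predicts brain infection within seven days under these conditions. With about 60 larvae per half, we have roughly 42 against 18 cases, a relative risk of about 2.3, reproduced across clutches. The prediction is useful but imperfect, since 30% of dim larvae still develop brain infection. It does not establish that trunk infection seeds the brain, or which route the virus takes.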